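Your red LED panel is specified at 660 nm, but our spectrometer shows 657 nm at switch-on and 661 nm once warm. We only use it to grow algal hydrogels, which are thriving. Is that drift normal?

Yes, that drift is normal. Red LEDs shift to longer wavelengths as they warm, typically by 0.1 to 0.2 nm per degree, because the semiconductor's band gap narrows. Your 4 nm corresponds to the chips warming by roughly 20 to 40 °C, which is ordinary in operation. The 660 nm specification is a nominal peak, and both readings are consistent with it.

It makes no practical difference to the algae. The emission band is around 20 nm wide, and chlorophyll in living cells absorbs well across that region, so carry on as you are.

Light output also dips somewhat as red LEDs warm, so take any intensity readings after 20 to 30 minutes, at the height of the gels. For your methods, record the panel as 660 nm nominal, with a measured peak of 661 nm at operating temperature.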